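Dear colleague,

Can waiting longer make an effect harder to see? When the trafficking protein dynamin is blocked in a fly larva's gut, fat export fails and droplets pile up within hours. A day later they have dwindled, possibly because uptake fails too, and someone dissecting then could miss the retention altogether.

Or consider a drug carried in a medium-chain oil during simulated digestion. Minutes after enzyme is added, its concentration in the watery phase can plunge, possibly because early digestion products overwhelm the medium's capacity to hold it. It then partly recovers, so the final sample understates the fall.

Both systems keep changing after the event of interest, until its traces have faded. Now consider your proposal.

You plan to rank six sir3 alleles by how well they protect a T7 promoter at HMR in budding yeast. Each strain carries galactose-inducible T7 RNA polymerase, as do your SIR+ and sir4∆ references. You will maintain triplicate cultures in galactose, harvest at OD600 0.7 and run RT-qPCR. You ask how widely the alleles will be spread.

Your only harvest also falls long after the process begins. Galactose is your equivalent of the dynamin block or the digestive enzyme, and protection is the effect that fades. The resemblance is one of timing, and why the polymerase eventually gets through is unproven. Expect your references to lie only about 2.5-fold apart. The alleles will probably crowd into that narrow range, where a serious defect could look almost normal.

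Silenced chromatin resists T7 polymerase strongly at first, about 200-fold at two hours, but gives way under prolonged exposure. Unlike the digestion experiment, yours cannot be read within minutes, because the cells must first make the enzyme. Keep every strain off galactose, even on plates. Grow them in 2% raffinose, add galactose to 2%, and pilot samples at 0, 0.5, 1, 2, 4 and 8 hours. Check polymerase levels by immunoblot, and rank the alleles at two hours if sir4∆ is then strong and SIR+ still near baseline.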